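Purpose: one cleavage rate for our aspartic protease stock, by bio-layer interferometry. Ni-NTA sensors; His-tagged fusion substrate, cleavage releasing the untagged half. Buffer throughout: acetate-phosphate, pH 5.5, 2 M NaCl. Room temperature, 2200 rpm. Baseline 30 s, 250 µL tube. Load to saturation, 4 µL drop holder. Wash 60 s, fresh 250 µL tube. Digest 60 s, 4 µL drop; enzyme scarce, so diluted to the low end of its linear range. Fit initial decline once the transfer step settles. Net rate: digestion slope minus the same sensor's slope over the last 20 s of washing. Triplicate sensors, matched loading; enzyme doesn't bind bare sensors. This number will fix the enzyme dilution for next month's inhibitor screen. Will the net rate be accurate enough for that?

The net rate is accurate only if the late wash slope represents what the sensor would have done in the digestion drop without enzyme. Several possible errors are already covered. Matched loading limits variation in substrate density, the enzyme does not bind bare sensors, and fitting after the transfer settles removes the immediate optical offset.

Substrate loss is a concern, because pH 5.5 partly protonates the His tag and weakens its hold on Ni-NTA. Subtracting the same sensor's wash slope would handle a steady leak. However, loss from a saturated surface usually slows with time, so the earlier slope may overcorrect.

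The correction is also measured in a 250 µL tube and applied to a 4 µL drop. Mixing and rebinding of released substrate can differ between the two, even at the same shaking speed. The exposed drop also evaporates, and losing just 1% of its volume, or 40 nL, raises 2 M NaCl by about 20 mM. The resulting change in refractive index and in the protein layer could produce a continuing drift that the tube barely experiences. Interferometry is fairly tolerant of bulk index changes, so the drift may be small, but waiting for the transfer step to settle would not remove it.

Would a small drift matter? With the enzyme at the low end of its linear range, the cleavage slope is itself small, and nothing stated shows that it dominates. Triplicates would share the bias and could agree closely on the wrong rate, which would then set the dilution for the whole screen.

I would therefore not rely on the net rate as currently defined. Run matched, loaded sensors through the identical sequence with an enzyme-free 4 µL drop, fit the same time window, and subtract that slope in place of the wash slope. This uses no extra enzyme, and the resulting rate is the one to use for the screen.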